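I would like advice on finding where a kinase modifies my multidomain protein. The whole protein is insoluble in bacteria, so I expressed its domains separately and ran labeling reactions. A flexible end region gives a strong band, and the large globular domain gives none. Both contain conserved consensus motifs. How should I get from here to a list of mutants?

The usual approach is to pursue the strong band and drop the blank domain, but a bacterial fragment can test negative, possibly through misfolding, even when a shorter piece of it labels efficiently.

First express nested pieces of about 120 residues around each motif cluster in the globular domain. Cut inside the fold if needed, preferably in loops, and keep flanking residues. Drop the region, provisionally, only if short, soluble pieces also fail. If any shows reproducible, kinase-dependent labeling, mutate its conserved sites however bright the end region is. Check native protein too, because truncation can expose buried residues.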